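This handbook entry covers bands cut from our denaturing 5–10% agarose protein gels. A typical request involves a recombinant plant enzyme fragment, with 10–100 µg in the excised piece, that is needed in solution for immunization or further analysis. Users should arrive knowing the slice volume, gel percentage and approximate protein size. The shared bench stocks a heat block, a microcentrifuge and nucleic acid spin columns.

1. Confirm that activity and disulfides are expendable, because neither is preserved. Ordinary polyacrylamide will not dissolve here.
2. Per slice volume, add ten volumes of 7.5 M NaI and four of 3.75 M NaCl. The resulting 5 M and 1 M promote binding. Keep final agarose (gel percentage divided by 15) at or below 0.8% to protect yield.
3. **Add fresh DTT or β-mercaptoethanol to about 1% now, before heating.** This matters most. DNA protocols omit it, and much of the protein then apparently stays on the column, possibly through oxidative crosslinking. Reductant at elution is no substitute.
4. Acidify to just below pH 5 to help small proteins bind.
5. Heat until just dissolved, limiting heat exposure, and load in portions.
6. Rinse with absolute ethanol, since aqueous rinses remove protein.
7. Elute with 0.1% SDS in 20 mM Tris, pH 8, because buffer alone fails.
8. Validate each new protein by comparing known loads with and without reductant on SDS-PAGE, because the supporting evidence comes from one laboratory.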